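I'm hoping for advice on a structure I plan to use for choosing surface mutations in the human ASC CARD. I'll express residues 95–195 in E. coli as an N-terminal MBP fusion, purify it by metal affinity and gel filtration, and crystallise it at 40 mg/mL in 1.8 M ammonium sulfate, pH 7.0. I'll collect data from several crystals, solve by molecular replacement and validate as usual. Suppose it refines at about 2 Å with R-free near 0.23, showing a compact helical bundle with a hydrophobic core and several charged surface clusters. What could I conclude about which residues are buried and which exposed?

MBP is roughly four times the size of your CARD, so could it distort the domain? Fusion partners mainly affect linkers, termini and packing, and are very unlikely to create a different, well-packed core. A compact helical bundle at 2 Å is just what a native CARD should look like.

You can therefore assign buried and exposed residues with confidence. Calculate solvent accessibility on the CARD alone, removing MBP and crystal neighbours so that their contacts don't count as burial. Treat side chains below roughly 10% relative accessibility as buried and those above roughly 40% as exposed. Leave the core intact, and choose your mutations from exposed, well-ordered residues in the charged clusters.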